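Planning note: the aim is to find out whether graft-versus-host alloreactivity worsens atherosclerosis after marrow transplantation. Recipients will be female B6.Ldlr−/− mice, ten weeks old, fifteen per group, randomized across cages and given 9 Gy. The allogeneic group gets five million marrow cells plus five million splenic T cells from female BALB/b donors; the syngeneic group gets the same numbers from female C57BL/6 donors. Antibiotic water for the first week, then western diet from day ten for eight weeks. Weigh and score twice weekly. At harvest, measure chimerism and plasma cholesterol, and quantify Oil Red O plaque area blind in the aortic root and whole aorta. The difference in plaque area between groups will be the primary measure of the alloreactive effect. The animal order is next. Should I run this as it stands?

Let's first check that we would get the reaction we want. BALB/b and B6 share H-2b but differ at minor antigens, so donor T cells can respond, though we can't be sure how severely. Using females throughout removes responses to male antigens. Both donors supply normal LDL receptors, but that is matched, and marrow doesn't repair the liver defect that drives the high cholesterol.

Now let's follow a monocyte into the aortic wall a month after transplantation. It probably comes from the donor, so in one group a BALB/b cell takes up the lipid, and in the other a B6 cell does. Those backgrounds differ in macrophage behavior and T cell polarization, and BALB mice are relatively resistant to atherosclerosis. We have therefore changed the genotype of the cells building the plaque along with the alloreactivity. Results differ between labs on how much of that resistance transfers with marrow, but a protective donor background could hide real harm, and neither blinding nor measuring chimerism would separate the two.

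We can separate them much better by giving each donor's marrow with and without added T cells. The marrow must be depleted of T cells, since it carries some of its own. That raises an engraftment question, because host cells surviving 9 Gy could resist an allogeneic graft lacking T cells. Meanwhile, mice that develop gut disease may eat and absorb less of the diet, lowering their cholesterol exposure in a way one terminal sample could miss.

So I'm confident we shouldn't order for the design as it stands. We should run four groups, with T cell depleted marrow from each donor, alone or with that donor's splenic T cells. Our primary measure becomes whether adding T cells increases plaque more with BALB/b donors than with B6 donors. Before the full order, we'll confirm engraftment and tolerable disease in a small pilot, and in the main study we'll measure cholesterol every two weeks.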